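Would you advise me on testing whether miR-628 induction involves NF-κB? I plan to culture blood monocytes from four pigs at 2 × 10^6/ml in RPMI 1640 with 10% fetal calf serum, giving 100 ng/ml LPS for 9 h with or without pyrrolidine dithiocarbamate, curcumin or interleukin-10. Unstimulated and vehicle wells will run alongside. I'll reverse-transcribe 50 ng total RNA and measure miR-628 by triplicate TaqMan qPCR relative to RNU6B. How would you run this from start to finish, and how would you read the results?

I first wonder whether reagents designed for humans suit pigs. Stem-loop TaqMan assays depend on the exact mature sequence, especially its 3′ end, so I'd match the porcine miR-628 arm and confirm RNU6B amplification. Conservation makes failure unlikely.

Could toxicity mimic inhibition? Mature microRNAs mostly outlast nine hours, so general depletion is unlikely at tolerated doses. Good viability and steady RNU6B and miR-16 would settle that. Specificity matters more, since dithiocarbamate transports metals, curcumin has many targets and interleukin-10 acts through STAT3.

I'd isolate CD14-positive cells, rest them, and pretreat for an hour, starting around 25 µM dithiocarbamate, 10 µM curcumin or 20 ng/ml porcine interleukin-10, including inhibitor-only wells. After adding LPS, I'd check nuclear p65 at 30 to 60 minutes, then viability and secreted TNF at nine hours. I'd extract RNA retaining small species, reverse-transcribe 50 ng, and calculate ΔΔCt against each pig's vehicle control.

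If all three blunt induction and NF-κB activation in healthy cells, I'd conclude that NF-κB is probably involved, though not necessarily at the promoter. Suppression by only one suggests another target, while preserved induction despite blocked p65 argues against a requirement.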